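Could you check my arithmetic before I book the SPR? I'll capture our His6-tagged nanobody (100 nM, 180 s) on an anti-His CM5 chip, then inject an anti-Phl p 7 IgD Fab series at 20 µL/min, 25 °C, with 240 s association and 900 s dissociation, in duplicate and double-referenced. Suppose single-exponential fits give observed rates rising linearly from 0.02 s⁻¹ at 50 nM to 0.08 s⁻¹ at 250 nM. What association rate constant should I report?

A nanobody arriving at the chip spends up to three minutes being caught by its tag, then waits in flowing buffer before meeting the Fab. It should remain folded at 25 °C throughout, but its tether is reversible, so some nanobody will leave during the 19 minutes of association and dissociation. Buffer cycles with the same capture level experience that loss too, and double referencing largely removes it.

The blank would miss any extra release caused by the Fab itself. However, the Fab binds the nanobody's antigen-binding loops, while the tag usually sits on a flexible tail at the opposite end. To shift the slope by 10%, release would have to alter the observed rate by roughly 0.006 s⁻¹ across the series. Loss on that scale would strip much of the surface within one injection, giving sagging plateaus and dissociation curves that end below baseline. Single-exponential curves with linearly rising rates make this unlikely.

A Fab molecule, meanwhile, must diffuse from the stream to the surface, and slow delivery could flatten the slope. The rate implied here, a few times 10⁵ M⁻¹ s⁻¹, is moderate enough that transport should matter little at 20 µL/min with a modest capture level. There is also enough time to observe binding, since even the slowest curve has a 50 s time constant and is about 99% complete by 240 s.

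For 1:1 binding, kobs = kon × [Fab] + koff, so the slope is (0.08 − 0.02) s⁻¹ divided by 200 × 10⁻⁹ M. The association rate constant to report is 3.0 × 10⁵ M⁻¹ s⁻¹. The intercept gives a koff of 0.005 s⁻¹ and hence a KD of about 17 nM. The corresponding half-life is about 140 s, so the 900 s dissociation is ample to measure koff directly.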